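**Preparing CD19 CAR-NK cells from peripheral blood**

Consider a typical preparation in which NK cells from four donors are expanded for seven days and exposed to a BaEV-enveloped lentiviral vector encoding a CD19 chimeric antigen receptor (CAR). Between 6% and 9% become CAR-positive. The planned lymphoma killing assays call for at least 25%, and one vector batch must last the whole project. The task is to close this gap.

The most useful adjustment is to thicken the medium to about 3 centipoise (cP) during transduction. Ordinary medium, near 0.8 cP, is too thin for efficient gene transfer, and extra vector brings much less than a proportional return. Thickening can give around five times as many CAR-positive cells without evident toxicity.

1. Titre the vector on NK cells, since HEK293T cells understate BaEV activity. Keep this envelope, because NK cells carry its receptors abundantly. VSV-G vectors find few receptors and gain little.
2. Prepare 3% methylcellulose, of roughly 56 kDa, in basal medium. Time water and dilutions from 0.1% to 0.8% through a capillary viscometer at 37°C. Viscosity in cP is approximately 0.69 × sample time / water time.
3. Plot log viscosity against concentration and read off the concentration giving 3 cP. Avoid overshooting, as the benefit declines beyond this peak.
4. Calculate stock volume as final volume × target concentration / stock concentration. If calibration indicated 0.45%, a 200 µL well would need 30 µL.
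5. In a 96-well plate, combine the stock, 100,000 expanded cells, vector and culture medium to a total of 200 µL, with IL-2 at 100 U/mL. Leave out commercial enhancers, which are weaker alone and contribute nothing in combination.
6. After 24 hours, wash with warm medium and return the cells to culture. A second day of exposure is of no benefit.
7. Around day nine, record viability, percentage positive and the number of live CAR-positive cells, then confirm killing. Earlier readings are inflated by protein carried in with the particles.

The supporting evidence is small in scale and entirely in vitro. On first use, run each donor in plain medium and at several viscosities near 3 cP, then reduce the vector dose, since saturation can conceal a gain. If none appears, verify receptor expression and the mixture's actual viscosity.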